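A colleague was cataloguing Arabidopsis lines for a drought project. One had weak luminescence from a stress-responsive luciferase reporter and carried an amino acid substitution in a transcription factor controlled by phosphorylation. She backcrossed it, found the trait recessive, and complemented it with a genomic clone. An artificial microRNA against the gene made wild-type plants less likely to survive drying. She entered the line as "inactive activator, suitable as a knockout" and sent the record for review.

Put the microRNA into the mutant itself, with wild-type and empty-vector controls, confirm knockdown, and score luminescence separately from survival. If the light returns, the altered protein was suppressing expression. A factor locked in a repressing state can be recessive and complementable, and it impairs drought survival just as losing the factor can.

Establish the normal role from true nulls, measuring native targets in watered and dried plants, and check whether the substitution is more severe than those nulls. Until then, label the line "recessive missense" and do not distribute it as a knockout.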